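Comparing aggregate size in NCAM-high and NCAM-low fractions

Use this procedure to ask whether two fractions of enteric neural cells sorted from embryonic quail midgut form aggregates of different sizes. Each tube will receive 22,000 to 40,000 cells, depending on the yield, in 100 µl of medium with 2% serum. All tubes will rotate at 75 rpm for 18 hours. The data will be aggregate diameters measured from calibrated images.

1. Convert the inputs to cells/ml. These cells form smaller, much more numerous aggregates at 0.67–1.0 million cells/ml, which can distort a comparison. Here they start at 0.22–0.4 million, within the 0.17–0.5 million range where diameter is roughly constant.

2. Load the tubes as planned, because this variation in input has little effect on size.

3. Keep the shared speed and endpoint, since changing either can shift diameter.

4. Measure round, well-defined aggregates and compare the fractions directly, with no correction for cell number.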